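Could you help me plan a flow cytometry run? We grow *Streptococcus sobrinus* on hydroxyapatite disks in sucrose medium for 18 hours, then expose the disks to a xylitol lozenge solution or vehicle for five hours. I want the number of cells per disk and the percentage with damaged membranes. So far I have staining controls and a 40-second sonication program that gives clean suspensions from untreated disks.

Start by finding out whether that program also breaks up lozenge-treated biofilms. In the related *S. mutans*, xylitol can toughen a biofilm within hours, apparently through a lectin that ties cells to matrix glucans. That is only a possibility in your species, but any surviving clumps would be filtered off, gated out or counted once, mimicking cell loss.

1. Prepare spare disks for both arms. Sonicate them ice-cold for 4, 8, 12 or 16 cycles of 10 seconds on and 10 seconds off.
2. Before filtering, photograph at least three transmitted-light fields per suspension.
3. Divide the area of objects bigger than a cell pair by the total cell area. Thick clumps hold more cells than this ratio suggests.
4. Adopt the shortest program that disperses the harder arm, leaving the ratio similarly low in both, and use it for every disk.
5. Compare vehicle samples under the old and new programs to check that the extra sonication does not itself damage membranes or lower viability.

Set your gates only after this is settled.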